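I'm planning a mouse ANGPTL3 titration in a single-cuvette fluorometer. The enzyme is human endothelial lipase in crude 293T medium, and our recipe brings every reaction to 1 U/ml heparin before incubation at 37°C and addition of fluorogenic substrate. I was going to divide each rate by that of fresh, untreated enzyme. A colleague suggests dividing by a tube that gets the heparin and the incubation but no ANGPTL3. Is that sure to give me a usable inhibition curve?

No. Your colleague's baseline is correct, but 1 U/ml heparin blocks inhibition by ANGPTL3, and no calculation restores that sensitivity.

You do still need that baseline. The lipase loses activity at 37°C, and this much heparin can shorten its half-life by around 40%, for reasons that aren't known. Against fresh, untreated enzyme, every tube would look inhibited. If you warmed them together and read them in order of increasing dose, the longer waits could even mimic a dose response.

To get a meaningful curve, work as follows.

1. Collect the enzyme with 0.1 U/ml heparin, since leaving it out gives a poor yield. Dilute to 0.008 U/ml in the reactions and omit the supplement. This level leaves ANGPTL3 inhibition intact. Its effect on half-life isn't established, so use the same amount in every tube.
2. Hold the enzyme on ice until each reaction is due to start.
3. Prepare your ANGPTL3 doses along with tubes that receive only its buffer. Spread these control tubes through the reading order.
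4. Stagger the starts so that each tube has spent exactly 30 minutes at 37°C when its turn in the fluorometer comes. Cooler incubation would save activity but markedly weaken inhibition.
5. Add substrate and record the initial rate over the same interval each time.
6. Calculate inhibition as 1 − (rate with ANGPTL3 / rate without it), always pairing tubes with equal heparin and incubation time.
7. If you also want to document what happens in the old recipe, run a separate pair at 1 U/ml, with and without your top ANGPTL3 dose, and calculate inhibition within that pair.

Adopt your colleague's control, and run the titration itself at 0.008 U/ml.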